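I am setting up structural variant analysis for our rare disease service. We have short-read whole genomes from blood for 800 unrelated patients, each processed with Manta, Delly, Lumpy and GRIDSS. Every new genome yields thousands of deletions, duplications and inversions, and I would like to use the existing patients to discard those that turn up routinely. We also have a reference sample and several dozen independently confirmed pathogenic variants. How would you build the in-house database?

Above all, record which callers support each variant, and require agreement within a sample before counting anyone as a carrier. If any call counts, one program that often misfires at a locus can make it look commonly deleted. A patient's real deletion there would then be discarded despite support from all four.

1. Put old and new calls on the same genome build and into a common representation. Match events by type, position and orientation, retaining each program's breakpoints and read evidence.

2. Start by requiring two callers, and tune on your confirmed variants. Insisting on four makes you inherit every program's blind spots.

3. For each event, divide the number of patients who meet that requirement by 800. Store four more fractions, one for each caller alone.

4. In new genomes, apply agreement first and then filter on the agreed frequency. Set the cutoff comfortably above the prevalence of the commonest pathogenic variant among your referrals, remembering recessive carriers.

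5. When an event is frequent in just one program, discount that vote and examine what the others found. Look at who contributes to high agreed frequencies too, since these tools use overlapping evidence and can share mistakes.

6. Tune a minimum read support for your sequencing depth.

7. Let established pathogenic variants bypass the filters with two votes, and send their single-caller detections to manual review.

8. Handle separately any class that few of these tools can detect, such as large insertions or repeat expansions. A missing vote means little there.

This design is adapted from RNA fusion calling, where the frequency correction is itself more reasoned than tested. Check it with your confirmed patients, removing each from the database in turn, and with diluted reference material. Run once more with the bypass off and note which step loses each true variant. That shows what would happen to a disease variant nobody has catalogued.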